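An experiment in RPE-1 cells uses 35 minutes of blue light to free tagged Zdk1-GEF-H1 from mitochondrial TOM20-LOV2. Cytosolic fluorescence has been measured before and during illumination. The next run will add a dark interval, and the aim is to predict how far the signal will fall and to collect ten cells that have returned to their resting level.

Light adds F_lit − F_base to the cytosolic signal, and darkness removes F_lit − F_end. The recovered fraction is therefore R = (F_lit − F_end)/(F_lit − F_base), after bleach correction. Fast LOV2 reversion drives R toward 1 only if mobile cargo can reach the anchors. Because plain TOM20-LOV2 tends to aggregate, R may stay low despite normal release, by an amount you must measure in each cell. Place moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Roughly half the cells may still fail, so obtaining ten means recording at least twenty.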